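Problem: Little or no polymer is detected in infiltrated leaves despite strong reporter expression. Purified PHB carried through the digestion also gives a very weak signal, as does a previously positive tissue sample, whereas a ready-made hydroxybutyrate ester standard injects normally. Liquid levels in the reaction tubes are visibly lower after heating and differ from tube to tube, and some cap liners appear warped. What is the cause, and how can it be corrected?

The most likely cause is leaking caps during the heated digestion. Escaping methanol and solvent leave conversion incomplete and carry off the volatile ester. Weak signals from purified PHB and known positive tissue implicate this step, while the normal ester standard clears the instrument.

1. Replace the caps with heat-rated, PTFE-lined ones, and discard glass tubes with chipped rims.
2. Check the block with an independent thermometer, since overheating warps liners. Typical methanolysis uses equal volumes of chloroform and methanol containing 3 to 15% sulfuric acid, at 100 °C for about three to four hours, behind a shield in a fume hood.
3. Weigh each sealed tube before heating and after cooling, and repeat any losing more than a few percent of the liquid mass. Cool fully before opening.
4. Add an internal standard such as benzoic acid before heating. It tracks recovery but cannot rescue a badly leaking tube.

Before using more samples, digest purified PHB in triplicate with new caps. Stable weights and restored signal confirm the diagnosis. If the tubes hold but the signal stays low, prepare fresh acidified methanol, extend the heating and check that the lower organic layer is being sampled.

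Then repeat the analysis on spare, thoroughly dried leaf tissue. Topping up leaked tubes will not restore lost ester, and those results should not be counted as negatives.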